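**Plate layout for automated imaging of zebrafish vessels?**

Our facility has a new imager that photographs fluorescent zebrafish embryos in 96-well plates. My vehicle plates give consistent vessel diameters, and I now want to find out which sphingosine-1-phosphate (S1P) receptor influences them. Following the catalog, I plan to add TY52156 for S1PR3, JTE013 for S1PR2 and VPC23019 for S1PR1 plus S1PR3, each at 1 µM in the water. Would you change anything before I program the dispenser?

**Best answer**

I would change both the labels and the doses, because they come from mammalian receptors. In zebrafish embryos, 100 µM TY52156 behaves as a selective S1pr1 blocker. VPC23019 at 50 µM appears to inhibit S1pr1, S1pr2, S1pr3a and S1pr5a, while 50 µM JTE013 should not be expected to rescue S1pr2 overexpression. Your wells could therefore show nothing or implicate the wrong receptor, however good the imager is.

Run a calibration plate first:

1. Check which receptors your vessels express.
2. Inject separate groups of one-cell embryos with s1pr1 (150–300 pg), s1pr2 (20 pg), s1pr3a (300 pg) or s1pr5a (300 pg) mRNA, adjusting until the defects are reproducible.
3. Split each group among all three drugs and vehicle from 5.5 to 24 hours post fertilization.
4. Keep the drug and dose that reduce the affected fraction for your intended receptor alone.

These assignments rest on limited rescue evidence without binding data. Lower doses might work, so give them spare wells, but do not assume they restore mammalian selectivity. Confirm any imaging hit by transient CRISPR knockout.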